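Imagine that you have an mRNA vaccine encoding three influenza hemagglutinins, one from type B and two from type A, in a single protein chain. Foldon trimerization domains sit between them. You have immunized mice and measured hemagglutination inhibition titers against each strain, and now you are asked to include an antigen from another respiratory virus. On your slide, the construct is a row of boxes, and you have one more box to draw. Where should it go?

Draw it at the C-terminal end, and keep B hemagglutinin directly after the signal peptide. The boxes look interchangeable, but a domain placed ahead of B can weaken the response to B, and sometimes to its neighbor too. You might expect foldons on both sides and long linkers to protect it. Repeated foldons are perfectly usable, yet the penalty can occur with all that in place. This default rests on limited mouse evidence, so test your new construct beside the original and compare inhibition titers for every strain.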